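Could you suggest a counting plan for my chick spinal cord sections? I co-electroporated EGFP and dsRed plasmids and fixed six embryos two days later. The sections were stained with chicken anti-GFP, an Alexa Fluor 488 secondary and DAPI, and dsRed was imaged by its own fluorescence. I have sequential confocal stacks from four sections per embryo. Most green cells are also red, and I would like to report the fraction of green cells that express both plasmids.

You can count the overlap directly and read it as co-expression. That reading becomes unsafe when the red signal comes from an unvalidated anti-RFP, because some rabbit anti-RFP antibodies also bind EGFP and make cells with EGFP alone look double-positive. Your red signal comes from dsRed itself, and no anti-RFP touched the sections, so the usual procedure applies.

1. Choose the same region of the cord in each embryo, and identify individual cells by their DAPI-stained nuclei.
2. Set background thresholds from the unelectroporated side, make your routine bleed-through check, and keep the settings fixed.
3. Mark the green cells with the red channel hidden. Then score each for red in single optical planes, since projections can merge cells lying above one another.
4. Divide the double-positive count by the total green count for each embryo, pooling its four sections.
5. Report the mean and spread across the six embryos.

State in your methods that dsRed was detected by native fluorescence, which may miss the most weakly expressing cells.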